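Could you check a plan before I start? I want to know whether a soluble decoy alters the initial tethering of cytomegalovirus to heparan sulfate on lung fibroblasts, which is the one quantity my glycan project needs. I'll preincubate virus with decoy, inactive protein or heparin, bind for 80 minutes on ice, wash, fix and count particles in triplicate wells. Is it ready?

It resembles a risky design, in which an early signal is used to certify a whole sequence of events. That goes wrong when the conclusion depends on a further step that can fail unseen. With this virus, an inhibitor can leave cold binding untouched yet halve the particles retained at 37°C, probably by preventing firmer receptor binding. Anyone claiming a post-attachment block therefore needs a warm arm, with penetration scored separately.

Your conclusion has no further step in it. Tethering is the outcome you want, and heparin checks that your assay detects its loss. Go ahead on ice as planned. Preincubate for two hours at 37°C, chill the mixtures, and compare particles per cell with the inactive-protein control. Provided heparin lowers the count, report the result as the decoy's effect on initial tethering.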